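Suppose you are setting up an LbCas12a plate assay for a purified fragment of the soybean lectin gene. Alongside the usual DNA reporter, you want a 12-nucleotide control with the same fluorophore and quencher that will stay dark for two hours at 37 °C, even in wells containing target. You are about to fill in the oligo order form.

**1. Would full phosphorothioate or full 2′-O-methyl keep the control dark?**

No. Each protects only partly, so activated LbCas12a still cuts the strand and fluorescence climbs.

**2. What should you order?**

Order locked nucleic acid (LNA) at all 12 positions, which protects completely. A few LNAs only slow the cutting or change where it falls.

**3. How do you confirm the choice?**

Results differ between labs, so run your control beside plain DNA, with and without target, for three hours. Adopt it if it holds its no-target baseline while the DNA signal rises.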